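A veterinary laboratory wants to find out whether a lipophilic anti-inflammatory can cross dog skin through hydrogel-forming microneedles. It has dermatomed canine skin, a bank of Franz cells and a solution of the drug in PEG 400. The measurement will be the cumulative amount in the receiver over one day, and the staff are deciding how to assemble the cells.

The usual approach is to rest a weight on the array, perforated to admit liquid, but a loose weight can let the needles escape. A better arrangement follows from how drug reaches the receiver.

Drug diffuses through swollen hydrogel. PEG 400 causes almost no swelling, so the water must come from the skin. A needle that withdraws early therefore never opens a pathway, and its cell reads zero.

It follows that the restraint must be fixed before liquid arrives. It must also expose the backing and leave room for expansion. These requirements lead to a rigid open grid clamped over a thin spacer.

Attach the skin under a 0.5 mm steel ring, support it on dental wax, and press the array in through the opening for 30 seconds. Add a steel grid with about 60 mm² open centrally, then the donor. Clamp everything to the receiver, add about 1 mL of solution and seal.

These dimensions rest on limited experience with piglet skin. Check that pilot arrays end up swollen and embedded in canine skin.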